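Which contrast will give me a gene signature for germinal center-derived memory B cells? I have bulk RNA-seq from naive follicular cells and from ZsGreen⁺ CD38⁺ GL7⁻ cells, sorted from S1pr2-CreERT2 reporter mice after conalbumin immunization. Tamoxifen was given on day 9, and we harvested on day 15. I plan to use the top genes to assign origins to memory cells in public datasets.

Contrasting labeled with naive cells is customary, but yields a blended signature: perhaps half your labeled memory never entered a germinal center, because the driver also marks activated precursors. Later tamoxifen won't help, switched-only gates drop true descendants, and bait can favor contaminants. Repeat the sort in mice also carrying Vav-tTA and Col1a1-tetO-H2B-mCherry, giving doxycycline over days 6–12 so that division dilutes mCherry. Then contrast dim labeled memory (mainly germinal center-derived) with bright. Evidence across labs is uneven, so first confirm higher mutation loads in your dim cells.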